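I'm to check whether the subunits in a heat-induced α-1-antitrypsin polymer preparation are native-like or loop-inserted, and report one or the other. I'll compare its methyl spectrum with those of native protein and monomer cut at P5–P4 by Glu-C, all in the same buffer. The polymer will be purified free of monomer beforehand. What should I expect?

Leftover native monomer could dominate the spectrum, but purification takes care of that.

I do notice that my inserted standard is made by a different route from the sample. Marks left by preparation can pass for features of the sample, provided that the conclusion rests on those details. Glu-C leaves the strand four residues short, moving some methyls near the base of sheet A by up to 0.3 ppm. A search for polymer-specific differences would therefore need chymotrypsin's P1–P1′ cut.

My report, however, only chooses between two states whose spectra differ throughout the protein. Those local shifts will occur, but can't make an inserted pattern look native. I expect the polymer to resemble the cleaved standard overall. I'll use Glu-C as planned, match acquisition temperatures, and classify by the whole pattern.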